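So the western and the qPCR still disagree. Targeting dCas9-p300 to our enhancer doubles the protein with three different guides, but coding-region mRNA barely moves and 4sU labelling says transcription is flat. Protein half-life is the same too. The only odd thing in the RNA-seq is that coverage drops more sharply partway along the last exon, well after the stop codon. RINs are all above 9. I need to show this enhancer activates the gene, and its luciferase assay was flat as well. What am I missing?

You're probably seeing alternative polyadenylation. A sharper drop within the 3′UTR suggests more cleavage at a proximal poly(A) site, which some enhancers promote, and the shorter mRNA may translate better because it loses repressive elements. That could double the protein with no change in transcription or protein turnover. A standard reporter's strong SV40 poly(A) signal already processes nearly every transcript, so it would hide the effect.

1. Check that the drop matches a site in PolyASite, and quantify usage in your existing RNA-seq with DaPars or QAPA.
2. Run qPCR on either side of it for all three guides, including your 4sU RNA. A shift in briefly labelled RNA favours altered cleavage over decay of the long form. Confirm the end by 3′RACE.
3. Include catalytically dead p300, and test whether enhancer deletion or CRISPRi shifts the ratio the other way.
4. Compare translation using polysome fractions, or short and long UTR reporters normalised to their mRNA. Mutate the proximal signal in the long version so it stays long.
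5. Rebuild the enhancer reporter with the native promoter and either the SV40 or the proximal site, each with and without enhancer. Use about 100 bp spanning the site and its processing elements, since a whole UTR adds stability effects. A boost only with the proximal site suggests better cleavage. Confirm by qPCR that readthrough falls, using linearised plasmids and DNase-treated, random-primed RNA.

The decisive test is to mutate the endogenous proximal signal and see whether the protein increase disappears. If it does, claim that the enhancer raises protein output through poly(A) site choice, since your data don't support transcriptional activation.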